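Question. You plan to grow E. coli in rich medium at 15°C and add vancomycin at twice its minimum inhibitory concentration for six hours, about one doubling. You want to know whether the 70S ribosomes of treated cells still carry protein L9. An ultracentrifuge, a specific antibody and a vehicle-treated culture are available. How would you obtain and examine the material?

Model answer. The natural method is a sucrose gradient, which assigns identity by migration. That can mislead whenever two species move alike, because both are taken for the expected one. A protein fragment secreted by yeast, for example, can be so slowed by attached sugars that it passes for the whole protein on a gel.

This treatment may indeed add a particle near 40S, possibly through lysis, which could be mistaken for a large-subunit precursor. To affect the answer, though, it would have to lie in the fraction being examined. The question concerns 70S ribosomes, and the entire 50S peak lies between them and that particle.

I would therefore run ordinary 10–40% sucrose gradients with 10 mM magnesium, locate the 70S peak by absorbance at 260 nm, and collect its centre. I would then blot equal absorbance units from treated and vehicle cultures for L9.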